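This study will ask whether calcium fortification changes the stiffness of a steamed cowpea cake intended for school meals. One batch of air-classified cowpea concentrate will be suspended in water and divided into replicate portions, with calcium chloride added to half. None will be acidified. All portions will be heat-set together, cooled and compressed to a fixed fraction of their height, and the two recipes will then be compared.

Compression results will be reported as hardness only. Calcium chloride reduces hardness without clearly altering small-strain stiffness in unacidified, heat-set gels of air-classified pea, lentil and faba bean. Because that pattern is not established for cowpea, both properties will be measured here.

The stiffness endpoint will be the storage modulus, G′, taken on matched portions at 1 rad/s within the linear strain range. Cut faces will be photographed. If hardness declines and G′ is steady or higher, we will conclude that the cake is softer in compression and claim no loss of stiffness.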